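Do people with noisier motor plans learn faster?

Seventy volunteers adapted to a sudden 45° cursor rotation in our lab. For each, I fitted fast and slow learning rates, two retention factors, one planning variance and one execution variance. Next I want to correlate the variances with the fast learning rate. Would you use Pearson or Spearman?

Refit before correlating. Fast planning noise appears to grow with the fast state, so fixed variances can misassign it to execution, potentially distorting either correlation. Give the fast state x_f a noise variance of s² + κ²x_f², keep s² for the slow state, and maximize the Kalman likelihood.

The evidence is limited, so also fit error-dependent execution noise. Subtract noise-free trajectories and compare lag-one autocovariance, in 21-trial windows, against simulations of each model. Planning noise raises it during early learning and execution noise lowers it, which discriminates better than AIC. Then correlate, remembering that trial-averaged planning variance itself depends on learning rate.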